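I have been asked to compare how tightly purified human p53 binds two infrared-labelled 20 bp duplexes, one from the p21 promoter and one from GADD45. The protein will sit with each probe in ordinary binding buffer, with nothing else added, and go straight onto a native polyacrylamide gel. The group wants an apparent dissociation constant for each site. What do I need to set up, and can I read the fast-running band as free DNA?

With p53 and a short duplex, there is one case where my usual reading of a gel would mislead me. After mild glutaraldehyde fixation, the DNA travels with the tetramer and its multiples even through cold SDS-PAGE. That would be useful if I needed to know which assemblies carry the probe.

But these reactions meet neither fixative nor SDS, and the request is for affinities. Adding glutaraldehyde would disturb the equilibrium, and I would not know what fraction of the bound DNA had been retained. The ordinary titration is the right experiment.

1. I will measure the protein and duplex concentrations, and state whether I am counting p53 as monomers or tetramers.
2. I will hold the probe constant, well below the expected dissociation constant, and prepare twofold protein dilutions spanning little binding to saturation. Each series gets a tube without protein.
3. I will incubate both series in the same buffer at the same temperature, checking that a longer incubation does not change the result.
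4. I will load a pre-run native gel, keep it cool, and run it just long enough to separate the complexes from free probe.
5. I will scan without saturating the detector, subtract background, and calculate fraction bound as shifted signal divided by the sum of shifted and free signal.
6. I will fit fraction bound against protein concentration, allowing for cooperativity if needed. If the probe takes up an appreciable share of the protein, I will account for that depletion.
7. I will repeat with independent dilutions and report apparent constants, since some complex can dissociate during a run.

The fast band that lines up with the probe-only lane is free DNA. I will go ahead with the unfixed native gel as planned.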